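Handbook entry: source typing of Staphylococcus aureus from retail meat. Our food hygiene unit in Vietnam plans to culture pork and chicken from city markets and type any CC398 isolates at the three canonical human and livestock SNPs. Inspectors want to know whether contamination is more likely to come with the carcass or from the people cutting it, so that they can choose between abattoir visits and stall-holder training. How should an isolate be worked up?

1. Place every isolate with a "human" call in a regional tree before attributing it to handlers. That call means only "outside the classic livestock clade". In China, a mostly animal clade also receives it, and whether something similar occurs here needs checking.
2. Build the tree from sequenced isolates, classic livestock references, and regional animal and human genomes, with recombination masked. Include methicillin-susceptible strains, since they dominate the Chinese clade.
3. Run the SNPs on isolates from live local pigs and poultry. Meat cannot serve as this check because people have handled it.
4. Screen for scn, chp, sak and tet(L). An incomplete immune evasion cluster together with tet(L) suggests a similar farm clade, whereas a complete cluster better fits a human source. Other lineages share these traits, so use them as support.
5. Map host and gene content onto the tree, which separates groups that the SNPs merge.
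6. Accept livestock calls as the classic lineage. For the rest, advise inspectors according to the host association of each isolate's clade.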